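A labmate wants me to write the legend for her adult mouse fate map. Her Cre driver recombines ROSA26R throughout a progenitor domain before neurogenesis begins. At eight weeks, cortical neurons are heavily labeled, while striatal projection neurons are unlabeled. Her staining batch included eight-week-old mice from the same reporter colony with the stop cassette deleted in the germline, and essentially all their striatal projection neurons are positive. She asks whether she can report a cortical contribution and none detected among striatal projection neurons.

A rushed legend could mistake a failure to label for a lack of descendants. That happens when Cre is weak or late, or when recombined neurons do not express the reporter. The latter is suspected in Fgf8-CreER and Fgf17-CreER lineages, on qualitative grounds, and results vary between labs, so I should check what her own material shows.

Her recombination is early and covers the domain. What decides the matter is the germline-deleted mice. Every cell in them carries the activated allele, and their striatal projection neurons stain at the same age in the same batch. The reporter is therefore validated in exactly the cells she is asking about, and recombined descendants there should have been visible. An extra cross to a Tau neuronal reporter would take months to address a doubt that is already settled.

I will read the map in the ordinary way and write: "The lineage contributes cortical neurons. No contribution to striatal projection neurons was detected with this driver and ROSA26R at eight weeks."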